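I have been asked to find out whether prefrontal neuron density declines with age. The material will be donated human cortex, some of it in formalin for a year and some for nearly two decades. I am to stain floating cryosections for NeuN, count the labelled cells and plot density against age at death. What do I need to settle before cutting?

Each specimen has two ages, the donor's and its time in the jar. If those run together, my plot could show storage and I would call it ageing.

The antibody matters most. I would normally reach for rabbit monoclonal ab177487, but its strong staining at one year is no guide to the rest of this collection. By five years it picks up hardly any neurons. Mouse monoclonal ab104224 still finds them plentifully at twenty, at 1:5,000 following citrate retrieval.

Since outcomes vary from lab to lab, I want to see this at my own bench. I'll put both antibodies on neighbouring sections of the longest-stored blocks, with briefly fixed and no-primary controls. If the mouse antibody shows more neurons, it gets the job.

Could I normalise to another stain? No, because Nissl and Iba1 also fade, and GFAP can climb. Even ab104224 loses some signal. I'll order it now and choose younger and older donors with matching fixation times.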